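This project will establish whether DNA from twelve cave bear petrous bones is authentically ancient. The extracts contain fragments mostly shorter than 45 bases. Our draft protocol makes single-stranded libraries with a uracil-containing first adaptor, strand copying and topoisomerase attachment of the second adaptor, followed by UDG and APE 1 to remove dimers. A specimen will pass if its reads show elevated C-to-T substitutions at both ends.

Ancient C-to-T damage largely reflects uracil, which UDG also attacks. Even after copying, digestion can erase the 3′ rise while sparing 5′ damage, yield and mapping rate, so genuine specimens could fail our criterion.

We will therefore replace the adaptor's uracil with a dSpacer, a stable abasic analogue, omit both enzymes, and copy and amplify with uracil-tolerant polymerase. Shallow sequencing will check for C-to-T at each end separately. Because dSpacer suppresses dimers less effectively at very low input, a blank and a dilution series will establish our working range.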